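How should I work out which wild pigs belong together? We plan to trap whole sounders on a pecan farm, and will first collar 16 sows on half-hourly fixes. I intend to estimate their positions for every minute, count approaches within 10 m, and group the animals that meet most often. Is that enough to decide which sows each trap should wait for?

Calculate rates from the raw fixes too. Interpolation turns up more contacting pairs, yet in at least one pig population on your schedule it lowers direct rates between some group-mates, sometimes to zero. You could split a real sounder on paper.

Count a half-hour as contact if any predicted minute qualifies, and compare with the raw rate for every pair. Rescore declining pairs with the same fixes, timestamps, threshold, time tolerance and daily denominator. If losses remain, give the trappers both rates, and wait for both sows whenever either rate groups them.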